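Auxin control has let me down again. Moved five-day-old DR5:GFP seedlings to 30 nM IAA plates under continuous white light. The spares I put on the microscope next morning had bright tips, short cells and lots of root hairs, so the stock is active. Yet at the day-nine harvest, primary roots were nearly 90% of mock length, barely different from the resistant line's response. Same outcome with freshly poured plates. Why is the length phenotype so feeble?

Most likely the IAA is breaking down in the light. It photodegrades over days in MS-type medium, helped by iron and blue or UV wavelengths. Your roots responded overnight, then probably resumed normal growth, diluting the early inhibition. Fresh plates would decay just as quickly.

Measuring total length would compound this, because the five days of growth before transfer count equally in both treatments. Roots also adapt to modest auxin doses, which may contribute.

Next time, mark the tips at transfer and daily afterwards, and use new growth over the first 24 to 48 hours as your readout. Add IAA to agar cooled to about 50 °C, store plates dark and grow them under yellow long-pass film, mocks included.

To confirm the cause, compare filtered and unfiltered plates, and move some unfiltered seedlings to fresh IAA after two days. Sustained inhibition under the filter and renewed inhibition on fresh plates point to decay. Recovery despite both suggests adaptation, in which case try 100 nM.

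If you need white light and the day-nine harvest, use a more stable auxin, starting around 30 to 50 nM 2,4-D or 100 nM NAA. Choose 2,4-D if your resistant line is aux1, which still responds to NAA.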